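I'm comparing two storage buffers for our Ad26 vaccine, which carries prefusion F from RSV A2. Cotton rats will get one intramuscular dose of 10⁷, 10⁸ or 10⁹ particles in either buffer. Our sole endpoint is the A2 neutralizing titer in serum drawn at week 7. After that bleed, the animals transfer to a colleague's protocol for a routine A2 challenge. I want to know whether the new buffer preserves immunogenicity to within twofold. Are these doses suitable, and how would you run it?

Keep your usual doses and run an ordinary immunogenicity comparison. The deciding fact is that your only measurement comes from blood drawn before challenge.

Dose and challenge strain need rethinking when a study requires cotton rats that have both antibodies and culturable lung virus, as an assessment of enhanced respiratory disease does. With this vaccine, A2 challenge almost never produces them, and one would turn to 2×10⁵ to 6×10⁵ particles followed by RSV B Wash 18537. Nothing that later happens in the lung can change your stored serum, however. Such low doses would only leave some animals seronegative and make the buffers harder to compare.

1. Formulate both preparations from the same bulk lot, and confirm their particle concentrations so that a dosing difference is not mistaken for a buffer effect.
2. Set group sizes from the variation in log titer in your own previous work and your twofold margin.
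3. Randomize animals across the six combinations, balancing sex and cage, and include a few given buffer alone.
4. Take baseline sera, vaccinate, and complete the week 7 bleed before any animal is transferred.
5. Run coded samples in the neutralization assay, with both buffers and a common reference serum represented on every plate.
6. Model log titer by dose and buffer. Check that titers still rise with dose, because a plateau can conceal lost potency, and check whether the buffer effect is similar across doses.
7. Convert the buffer effect to a ratio of geometric mean titers, new over old, with a confidence interval.

Go ahead with 10⁷, 10⁸ and 10⁹ particles, and accept the new buffer if the lower confidence limit exceeds 0.5 over the responsive part of the dose range.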